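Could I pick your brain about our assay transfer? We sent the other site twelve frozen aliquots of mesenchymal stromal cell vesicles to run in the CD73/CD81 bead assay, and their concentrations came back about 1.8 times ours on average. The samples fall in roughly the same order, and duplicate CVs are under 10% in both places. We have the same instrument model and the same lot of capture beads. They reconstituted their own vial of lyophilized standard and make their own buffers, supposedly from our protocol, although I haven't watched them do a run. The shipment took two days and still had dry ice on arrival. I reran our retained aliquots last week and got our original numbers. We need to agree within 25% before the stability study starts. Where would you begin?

I'd begin with their standard. A consistent bias with preserved ranking and tight duplicates points to calibration, and a standard at about 55% of its assumed concentration would explain it.

First, swap raw data and compare standard lot, assigned value, reconstitution volume, curve fit and dilution factors, since 1.8 is close to a twofold bookkeeping error. Then send frozen aliquots of your standard plus your buffers. Have them run both standards and three or four samples in both buffer sets on one plate, ideally while you watch by video.

- If your standard restores agreement, have them reconstitute a fresh vial, spinning it before opening and allowing the full dissolution time.
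- If the gap follows the buffers, compare pH, blocker and especially detergent, which can disrupt vesicles and affect standards and samples differently. Tween-20 at percent levels can raise signal, probably by making fragments that still carry both markers, so check their stock dilution and that standards and samples get the same amount.
- If neither explains it, compare thawing, incubation, shaking and washing. Shipping damage is unlikely with dry ice remaining, but you can test a returned aliquot.

For the stability study, share one standard lot and run a common vesicle control on every plate. Confirm the fix by rerunning all twelve against your 25% limit. If a steady bias remains, normalize to a shared reference and verify with fresh samples, or keep all stability testing at one site.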